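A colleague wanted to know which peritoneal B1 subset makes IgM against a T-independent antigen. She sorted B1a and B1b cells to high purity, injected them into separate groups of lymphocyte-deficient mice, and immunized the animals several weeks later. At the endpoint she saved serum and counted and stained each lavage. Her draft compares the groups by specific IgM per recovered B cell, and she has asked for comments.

The draft assumes that each mouse still holds what it was given. B1a recipients can acquire a substantial B1b population through CD5 loss or contaminant outgrowth, while B1b recipients tend to stay mostly B1b. Both groups could then respond equally even if B1b cells did most of the work. Dividing by total B cells leaves that mixture hidden.

She should reopen the flow files, gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, and only then split them by CD5, using a staining control and wild-type cells to place the boundary. Multiplying each subset's fraction of live cells by the live lavage count gives two numbers per mouse.

The essential revision is to plot each animal's specific IgM against each number, marking transfer groups and checking Spearman correlations within them. Titers that follow B1b counts in both groups suggest CD5-negative responders, unless total B1 number predicts them equally well.

Evidence for this drift is limited and laboratories disagree, so her own counts must decide. If the sorted phenotypes held, her group comparison stands.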